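Dear colleague,

Many processes give their best under moderate pressure. When you stop glutaraldehyde fixation with lysine hydrochloride, a great excess forms the coloured product more slowly than an intermediate dose does, probably because you are also adding a good deal of salt.

Likewise, when transfer RNA is caught on beads and digested for mass spectrometry, adding spare beads can sharply reduce the signal, possibly by impeding the enzyme. In both cases, an intended safety margin carries a cost.

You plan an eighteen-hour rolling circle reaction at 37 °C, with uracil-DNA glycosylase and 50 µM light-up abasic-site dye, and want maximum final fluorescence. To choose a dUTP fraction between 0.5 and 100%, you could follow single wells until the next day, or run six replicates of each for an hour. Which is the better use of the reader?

Your range also reaches into excess, where side effects can cancel the benefit. Uracil is your equivalent of the lysine or beads, and its likely cost is quenching between adjacent dyes. Unlike the lysine penalty, though, this one appears late, so six early replicates would agree nicely on the wrong answer.

High fractions lead for some 100 minutes, while those below about 2% finish brighter. Take the long run, then. Include 0, 0.5, 1, 2, 10 and 100%, with dUTP plus dTTP fixed at 1 mM. Rank them at eighteen hours after subtracting the zero well, and save your replicates for the winner and the fractions beside it.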